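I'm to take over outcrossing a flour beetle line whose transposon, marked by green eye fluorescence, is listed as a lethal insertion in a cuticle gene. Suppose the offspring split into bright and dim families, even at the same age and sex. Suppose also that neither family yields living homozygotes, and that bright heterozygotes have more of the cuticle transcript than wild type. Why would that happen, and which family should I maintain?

Eye fluorescence comes from any expressed copy of the marker, and its strength depends partly on where that copy sits. Two insertions in one stock can therefore separate into families that look different.

This pattern is known from one Drosophila mini-white stock. The darker-eyed line carries an insertion elsewhere, both lines are homozygous lethal, and the wrong line has raised target mRNA. Nobody knows why the transcript rises. Compensating modifiers or the second insertion itself might be responsible. In my beetles, a second insertion is only a possibility, and neither brightness nor expression establishes it.

I'll keep both families and test individuals with one primer in the transposon and one in the flanking cuticle gene. I'll add transposon-internal and genomic reactions, plus DNA from the original line and the outcross strain. An internal product without the junction would point to an insertion elsewhere, provided the original line gives the junction. I wouldn't use such a family as a neutral control. I'll maintain whichever family has the junction, without presuming it is the dim one.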